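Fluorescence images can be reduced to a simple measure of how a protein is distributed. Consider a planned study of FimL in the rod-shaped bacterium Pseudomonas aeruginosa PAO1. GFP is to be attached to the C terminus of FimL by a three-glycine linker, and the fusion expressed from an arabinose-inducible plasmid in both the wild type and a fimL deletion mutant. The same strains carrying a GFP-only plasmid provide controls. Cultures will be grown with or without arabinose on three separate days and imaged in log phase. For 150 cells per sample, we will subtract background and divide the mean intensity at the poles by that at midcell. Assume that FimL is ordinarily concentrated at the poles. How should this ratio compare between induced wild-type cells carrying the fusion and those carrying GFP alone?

The ratio compares two parts of the same cell, so differences in overall brightness largely cancel once background is subtracted. Free GFP diffuses throughout the cytoplasm and should give a value near 1, or somewhat below it, because the rounded ends of a rod hold less cytoplasm along the light path than the middle does. A fusion that follows FimL to the poles adds signal to the numerator and raises the ratio.

Could the induced fusion, competing with native FimL in the wild type, fill the available polar binding sites and leave the excess in the cytoplasm? It could, and that diffuse pool would pull the ratio towards the GFP value. To erase the difference, however, the excess would have to be so large that the polar signal was lost against it. The fusion should still occupy its share of the sites, and averaging 150 cells per sample on three days makes even moderate enrichment detectable. The uninduced cultures, if leaky expression gives enough signal, and the deletion mutant will also show the distribution with less competition for those sites. Expression level therefore bears on the size of the difference, but is unlikely to remove it.

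Induced wild-type cells carrying FimL–GFP should have a clearly higher pole-to-midcell ratio, above 1, while those carrying GFP alone should sit at about 1 or slightly below.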